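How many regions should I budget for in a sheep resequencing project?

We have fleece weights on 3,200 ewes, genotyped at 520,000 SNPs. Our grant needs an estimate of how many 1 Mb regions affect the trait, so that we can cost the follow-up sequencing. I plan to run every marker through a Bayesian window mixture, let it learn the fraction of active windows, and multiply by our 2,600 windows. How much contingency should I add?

Best answer: Secure the count first. With so many SNPs per ewe, a common effect variance can make nearly every window look active, probably by fitting noise. Window-specific variances just leave the fraction near its starting value.

Keep about 50,000 evenly spaced SNPs and estimate the fraction with a common variance, starting chains at 0.04 and 0.4. Multiply its mean and credible limits by 2,600 for your budget, then fix it at that mean when ranking regions with all markers. Support comes only from limited simulations, so first check that you can recover a known fraction simulated on your ewes' genotypes.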